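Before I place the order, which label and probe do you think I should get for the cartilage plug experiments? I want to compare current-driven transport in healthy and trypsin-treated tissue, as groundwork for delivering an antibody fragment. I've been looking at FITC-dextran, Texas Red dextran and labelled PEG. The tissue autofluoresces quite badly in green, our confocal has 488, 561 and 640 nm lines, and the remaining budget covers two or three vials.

I'd order neutral Texas Red dextran in 10 and 40 kDa. It excites adequately at 561 nm, avoids the worst autofluorescence and is much less sensitive to pH and bleaching than FITC. Their hydrodynamic radii, roughly 2 and 4.5 nm, bracket a Fab at about 3 nm.

Run both sizes in both tissues and report a healthy-to-treated ratio for each. Larger dextrans can lag smaller ones in weakly charged gels yet outrun them in anionic ones, so size effects may not cancel. This may not hold in cartilage, so check whether the ratios agree before applying either to your fragment.

Check that the listing says neutral, and avoid lysine-fixable versions. Trypsin strips charged proteoglycans, so a charged probe would confound changes in pore size and fluid flow with changes in electrostatic partitioning.

Spend the third vial on a far-red NHS ester, such as Alexa Fluor 647, to label your fragment or a spare Fab, since flexible dextrans only approximate proteins. Aim for about one dye per molecule, as it adds negative charge. Far-red dextran is better only if an unstained plug is also bright at 561 nm, so check that before ordering. I'd choose PEG only if your fragment will be PEGylated.

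Start at about 0.5 mg/mL dextran, and remove free dye with a desalting column, because it races ahead and mimics penetration. Pair each run with a no-current plug from the same joint, then halve the plugs and image the cut faces immediately, before the profile diffuses away.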